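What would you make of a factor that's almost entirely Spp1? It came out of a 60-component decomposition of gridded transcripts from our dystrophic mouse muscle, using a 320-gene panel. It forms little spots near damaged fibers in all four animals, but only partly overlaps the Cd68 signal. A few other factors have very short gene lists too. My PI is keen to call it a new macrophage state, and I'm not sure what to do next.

I'd read it as real, focal Spp1 expression whose source is still open. Spp1-high macrophages are already described in dystrophic muscle, so they're a good bet, but one gene can't establish a new state. Regenerating muscle and stromal cells can also express it.

An abundant, patchy gene can easily claim its own factor, and your other short lists suggest 60 components may be splitting programs. Rerun at 20, 30 and 40 components with a few seeds, checking that counts are variance stabilized. Small bins can also hold too few transcripts for markers to vary together. If yours are under about 20 µm, try 40 µm with the original 60 components and see whether the short lists fill out. If Spp1 joins a macrophage factor, splitting is likely, though either change can also merge neighboring cell types. If it stays alone, your panel may simply lack its partners.

The most useful test is to compare the spots with similarly damaged, Spp1-low areas within each animal, leaving Spp1 out of the comparison. Look for Gpnmb, Lgals3 and Trem2 versus Pdgfra or Myog and Myh3, as your panel allows. Partial Cd68 overlap could just reflect sparse detection.

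Then do Spp1 RNA FISH with CD68 and laminin staining, since secreted osteopontin protein won't reliably identify its source. If the cells are macrophages, compare them with published Spp1 populations before claiming novelty. For now, offer your PI "damage-associated Spp1 foci."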